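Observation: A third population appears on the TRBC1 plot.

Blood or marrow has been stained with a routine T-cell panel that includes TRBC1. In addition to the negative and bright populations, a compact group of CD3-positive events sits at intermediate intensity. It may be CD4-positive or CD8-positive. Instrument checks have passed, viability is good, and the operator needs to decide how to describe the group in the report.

Report the subset as indeterminate for clonality, and restain with TRBC1 and TRBC2 together. Used alone, TRBC1 often produces spurious dim clusters, including in people without T-cell malignancy. Compactness does not justify the label "clone" or "T-cell clone of uncertain significance".

1. Remove γδ cells and define the population with markers such as CD2, CD5, CD7 and CD26. A gate drawn on dim TRBC1 guarantees uniform staining and proves nothing.
2. Acquire at least 200 gated events, and confirm that background T-cells split into two clear isoform populations.
3. Divide the TRBC2-positive count by the TRBC1-positive count. Values below 0.18 or above 5.7 indicate restriction. Verify these limits on local controls.
4. If surface CD3 or TRBC remains weak or absent, repeat with cytoplasmic staining. Record absence of both isoforms as aberrant loss.

If TRBC2 is unavailable, give the subset's percentage of lymphocytes without assigning it to the positive or negative fraction. A clone has not been excluded, so arrange Vβ analysis or TCR gene rearrangement testing when clinically warranted.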